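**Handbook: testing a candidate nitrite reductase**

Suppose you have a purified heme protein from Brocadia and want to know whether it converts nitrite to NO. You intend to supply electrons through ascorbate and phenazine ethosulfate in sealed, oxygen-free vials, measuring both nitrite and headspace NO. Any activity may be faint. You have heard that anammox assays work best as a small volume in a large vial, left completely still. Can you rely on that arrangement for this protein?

This protein is purified and comes from Brocadia, whereas the advice comes from preparations of "Ca. Kuenenia stuttgartiensis". With those, a cramped headspace gives lower activity, and so does shaking, which means that a weak catalyst can be missed. A roomy, motionless vial works for Kuenenia extract. Your protein could respond differently on either count, so start with that arrangement and check it.

1. **Prepare anoxic 200 mM phosphate, pH 6.2, with 1 mM ascorbate and 0.2 mM phenazine ethosulfate.** A single mixture gives every vial the same electron supply.
2. **Allow 0.3 mL of reaction per 20 mL vial.** Extra gas space helps Kuenenia preparations, most likely by letting inhibitory NO leave the liquid.
3. **Add equal amounts of protein from one batch.** This keeps batch differences out of the comparison. The 20–40 µg per mL used for extracts may need adjusting for a pure protein.
4. **Assign three standing and three shaken vials to each time point.** Replicates show how large a difference can arise from handling alone.
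5. **Include protein-free blanks for both treatments.** Chemical nitrite loss must not be credited to the protein.
6. **Start with 0.5 mM nitrite, seal, and incubate at 30 °C in darkness.** Match temperature, headspace and anoxic handling so that only motion differs.
7. **Measure nitrite loss at two and four hours, and subtract the corresponding blanks.** Two intervals reveal whether the rate holds.
8. **Compare headspace NO with that of the blanks.** Disappearance of nitrite does not by itself identify the product.
9. **Choose the condition for the remaining work.** A small difference may be noise, so adopt shaking only if its corrected rate exceeds the standing rate by clearly more than the replicate scatter. Otherwise, judge the Brocadia protein on its performance in standing vials.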